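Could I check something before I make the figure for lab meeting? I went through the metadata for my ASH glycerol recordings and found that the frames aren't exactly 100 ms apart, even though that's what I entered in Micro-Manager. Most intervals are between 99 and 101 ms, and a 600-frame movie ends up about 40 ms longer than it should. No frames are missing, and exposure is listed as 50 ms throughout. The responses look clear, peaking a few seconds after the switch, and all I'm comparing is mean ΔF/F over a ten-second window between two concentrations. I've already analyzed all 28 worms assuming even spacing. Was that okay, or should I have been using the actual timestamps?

Yes, assuming even spacing was fine, and you don't need to reanalyze the 28 worms. An extra 40 ms over a 60-second movie is an error of about 0.07%, or less than half a frame by the end. Your ten-second window contains about 100 frames, so using the timestamps would change at most one frame at either edge, with a negligible effect on a response that takes seconds to peak.

Jitter of a millisecond is ordinary and often reflects when the computer logged the frame. Because exposure stayed at 50 ms, it doesn't affect brightness either.

For the figure, I would do the following:

1. Plot mean ΔF/F with SEM for each concentration on your existing time axis, with the switch at zero.
2. Shade the glycerol period and mark the ten-second analysis window.
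3. Show each worm's window mean as a dot alongside, joining the pairs if the same animals received both concentrations.
4. Give the number of worms per group in the legend, and describe acquisition as 10 frames per second with 50 ms exposures.

Actual timestamps become useful if a future recording has dropped frames or pauses, or if you want to compare latencies on the scale of a frame.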